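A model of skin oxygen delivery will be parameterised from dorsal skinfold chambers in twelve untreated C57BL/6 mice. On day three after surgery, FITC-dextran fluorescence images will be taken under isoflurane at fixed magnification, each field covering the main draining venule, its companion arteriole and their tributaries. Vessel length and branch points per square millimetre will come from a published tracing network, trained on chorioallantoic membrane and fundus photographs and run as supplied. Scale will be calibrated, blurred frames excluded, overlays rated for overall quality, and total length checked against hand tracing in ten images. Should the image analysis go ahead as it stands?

The oxygen model needs vessel length and branching to describe where blood actually runs. Surgery and isoflurane can both dilate vessels, but diameter is not being extracted, and three days of recovery is conventional for this preparation. Dextran leakage could reduce contrast, although it should be limited in untreated chambers imaged promptly with a large tracer. Neither warrants changing the protocol.

The network's training matters more. In chorioallantoic membrane and fundus photographs, vessels are dark lines on a lighter ground, whereas FITC-dextran makes them bright on a dark ground. A network run as supplied may therefore respond to whatever is dark and elongated. These fields offer a convincing candidate in the strip of unlabelled tissue between the venule and its companion arteriole. Dark margins alongside bright tributaries could also be followed. The resulting skeleton would run in the right directions and look vascular, while representing two vessels as one, or one as two.

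The planned checks might not expose this. A trace displaced by one vessel width can receive a good overall rating, and lengths lost by merging can be offset by lengths gained from doubled edges. Agreement in total length across ten images is thus compatible with tracing the wrong structures. Branch points have no independent check at all, and places where arteriolar branches cross venules could be counted as junctions. Such errors would recur in all twelve mice and pass directly into the model as absolute parameters.

The analysis should not proceed unchanged, though the remedy is small. First, the images should be inverted to match the training contrast, unless the supplied preprocessing already does so. Second, the ten hand tracings should be compared with the output by position, confirming that each member of the pair has its own centreline and that marked junctions are real. The full set can follow once these agree. The contrast mismatch is a substantial risk rather than a proven failure, and inversion will probably remove most of it.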